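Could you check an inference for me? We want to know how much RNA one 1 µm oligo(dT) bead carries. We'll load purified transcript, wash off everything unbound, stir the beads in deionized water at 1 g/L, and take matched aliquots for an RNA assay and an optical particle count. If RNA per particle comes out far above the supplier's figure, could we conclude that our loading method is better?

Leftover free RNA would be most people's objection, but your washes remove it. My concern is the denominator, which equates one detected event with one unit. When units arrive together, each event is credited with the contents of several. At hyperexcitable fly synapses, signals taken to represent one packet of transmitter are inflated, probably because several packets are released at once.

Your counter would similarly score a bead cluster once, while the assay measures all its RNA. Ordinary loading could look exceptional.

So that conclusion wouldn't follow. Loaded beads form agglomerates of about 3–6 µm within minutes in water, even with hard stirring. Surprisingly, they stay near 1.1 µm in Tris with 0.5 M LiCl and 1% SDS. Put the counting aliquot in that buffer, sonicate it, and verify single beads under a microscope before counting. Leave the assay aliquot unsonicated, since the effect on bound RNA is untested.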